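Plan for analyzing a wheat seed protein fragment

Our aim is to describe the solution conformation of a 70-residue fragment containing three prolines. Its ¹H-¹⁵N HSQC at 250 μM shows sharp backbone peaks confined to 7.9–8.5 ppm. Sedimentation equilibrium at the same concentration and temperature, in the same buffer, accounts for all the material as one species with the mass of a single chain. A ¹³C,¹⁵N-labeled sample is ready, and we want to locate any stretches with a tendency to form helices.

Clustered amide peaks can mislead when a folded protein aggregates and its core signals broaden away. Here, sedimentation shows a monomer under the NMR conditions, so there is no reason to repeat the spectrum dilute or in CHAPS. We will treat the fragment as largely disordered and proceed at 250 μM. Standard triple-resonance experiments will be used to assign the 66 expected backbone amides. We will then subtract random-coil values from the Cα and carbonyl shifts and report consecutive positive deviations as evidence of transient helix.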